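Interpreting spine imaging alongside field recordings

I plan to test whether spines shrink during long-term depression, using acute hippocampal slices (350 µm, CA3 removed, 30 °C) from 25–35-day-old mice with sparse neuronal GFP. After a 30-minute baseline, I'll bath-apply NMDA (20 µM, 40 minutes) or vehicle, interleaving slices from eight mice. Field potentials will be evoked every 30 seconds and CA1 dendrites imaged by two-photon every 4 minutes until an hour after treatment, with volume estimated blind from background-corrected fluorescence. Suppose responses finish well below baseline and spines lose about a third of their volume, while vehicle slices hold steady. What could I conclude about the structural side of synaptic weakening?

The vehicle slices control for time, bleaching and imaging damage, but they leave you assuming that treated slices differ only in having undergone LTD. That depends heavily on the exposure. Chemical LTD is usually induced with 20 µM NMDA for about 3 minutes, and you plan 40. Ion influx during a brief pulse is largely recoverable. Over 40 minutes at 30 °C, depolarization relieves the magnesium block, sodium and calcium keep entering, and ATP runs down. In slices of this age, I would expect substantial excitotoxic injury, with swollen or beaded dendrites and collapsing spines. Removing CA3 limits recurrent bursting but doesn't protect CA1 from direct agonist action.

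Injury could easily account for both of your results, since damaged neurons give persistently small field potentials. A preserved fiber volley wouldn't settle it, because axons can survive while the postsynaptic cells fail.

The fluorescence measurement also assumes that GFP concentration and brightness stay constant. Swelling dilutes GFP, acidification dims it, and damaged membranes leak it. These changes could plausibly mimic a sizeable part of a one-third loss, and they occur only in the treated arm, so neither vehicle comparison nor background subtraction cancels them. Normalizing to a beading shaft would add another error.

You could therefore conclude that prolonged NMDA reduces transmission and spine fluorescence, most likely through injury, but not that spines shrink during LTD. Shorten the application to about 3 minutes and wash out promptly. Check that shafts stay smooth with stable brightness, that propidium iodide uptake matches vehicle, and that responses recover from their initial suppression to a stable depressed level that can be potentiated again. Lasting shrinkage under those conditions would support a structural change accompanying LTD, though it wouldn't show that shrinkage causes the weakening.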